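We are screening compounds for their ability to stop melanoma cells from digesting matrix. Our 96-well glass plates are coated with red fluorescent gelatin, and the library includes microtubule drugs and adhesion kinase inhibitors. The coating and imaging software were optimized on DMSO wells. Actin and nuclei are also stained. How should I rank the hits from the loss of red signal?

Hold off ranking until you have viewed unprocessed gelatin and actin for each compound. Drugs that alter grip or contraction can make cells peel away a coating that survives DMSO, so a real inhibitor could look inactive or even stimulatory. On coded images, flag crisp gaps with bright, rolled edges. Score these separately, and mask them and their folds before background fitting and thresholding. Rank by digested area per nucleus in the unmasked regions, leaving inseparable wells unranked. This visual distinction is unproven, so retest doubtful compounds with GM6001, which should suppress digestion but spare peeling.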